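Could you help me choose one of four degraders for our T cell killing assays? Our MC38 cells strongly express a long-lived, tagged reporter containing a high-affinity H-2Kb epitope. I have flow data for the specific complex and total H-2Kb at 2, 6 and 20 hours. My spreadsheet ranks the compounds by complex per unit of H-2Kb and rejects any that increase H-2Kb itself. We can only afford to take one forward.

These signals arise when peptides load class I molecules and allow them to reach the surface and persist there. Peptides appear to be limiting, so rapid destruction of your reporter may increase total H-2Kb. Your filter could reject the best compound, and your ratio divides each induction by that compound's effect on the total.

1. Repeat all four against vehicle in reporter, parental and untagged-reporter cells. Add 30-minute and one-hour samples, and measure reporter loss and H-2Db too.
2. Subtract stained parental fluorescence from the complex signal. Rank on this corrected signal, and calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). List totals separately.
3. Keep compounds that raise only H-2Kb, and only with degradable reporter. Flag any that raise class I in parental cells. If both allotypes rise only in reporter cells, consider additional epitopes or effects of target loss.
4. Time the killing assay around the winner's peak, which may come near two hours.

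Evidence for rising totals is limited, and yours may stay flat, so don't require a rise either.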